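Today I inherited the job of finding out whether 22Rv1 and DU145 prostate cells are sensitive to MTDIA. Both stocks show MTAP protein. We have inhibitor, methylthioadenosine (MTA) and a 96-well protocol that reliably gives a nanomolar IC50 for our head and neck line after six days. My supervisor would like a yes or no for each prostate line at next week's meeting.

The usual move would be to copy the working protocol, but its duration suits a fast responder. Prostate cells can show nothing at six days and still reach a nanomolar IC50 by twelve, perhaps because they first raise MTAP. I could get a false "no" beside a perfect positive control.

I will therefore book at least 12 days. Doses will range widely upward from 1 nM, each with 0, 10 or 20 µM MTA, because the cells' own MTA diffuses away. I will feed with fresh compounds every 48 hours. On days 4, 8 and 12, I will count a little of each culture and move the remainder into a bigger vessel.

My readout is viable treated cells divided by viable cells given the same MTA alone, corrected for sampling losses. The IC50 lies at 0.5, and I will quote it with its day and MTA level, carrying on if it is still dropping.

At next week's meeting, any flat curve will be "not yet known." A "no" requires the entire course.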